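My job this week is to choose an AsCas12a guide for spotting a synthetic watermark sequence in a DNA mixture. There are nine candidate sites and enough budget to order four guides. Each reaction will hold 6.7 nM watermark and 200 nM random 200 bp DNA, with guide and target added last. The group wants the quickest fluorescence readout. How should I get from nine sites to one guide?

Above all, I must compare guides with the random DNA present. It slows some AsCas12a guides severalfold more than others, so timing them on watermark alone could give me the wrong winner. Purine-rich seeds generally lose least speed, so I will order four guides whose first eight spacer bases are purine-rich and low in GC. I will run triplicates in the full mixture at 37°C, subtract no-target controls and note when each trace passes half its maximum. The group gets whichever guide has the shortest half-time in that mixture.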